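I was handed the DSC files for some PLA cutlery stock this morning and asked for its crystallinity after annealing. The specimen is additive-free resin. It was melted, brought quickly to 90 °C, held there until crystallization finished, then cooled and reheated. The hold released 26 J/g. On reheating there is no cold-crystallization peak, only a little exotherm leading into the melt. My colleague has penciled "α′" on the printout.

When would I distrust that label? With PEG present, α can grow below 100 °C, and the exotherm might reflect only minor α′ acquired during reheating. Using the α′ enthalpy would then inflate my answer by nearly a third.

But this resin has no additives, and neat PLA crystallized at 90 °C forms α′. The ordinary reading holds. I'll use Δhα′ = 20.9 + 0.74T − 0.0011T², which is 78.6 J/g at the hold temperature. Dividing 26 by 78.6 gives 33%, and I'll report that along with the calibration.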